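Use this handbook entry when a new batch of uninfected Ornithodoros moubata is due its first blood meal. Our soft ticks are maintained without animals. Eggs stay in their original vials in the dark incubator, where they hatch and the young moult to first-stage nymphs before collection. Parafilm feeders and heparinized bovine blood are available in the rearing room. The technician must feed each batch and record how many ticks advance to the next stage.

A first meal needs special handling when larvae require blood but cannot readily take it through a membrane, as in O. tholozani, whose larvae are immersed overnight. Our ticks reach the nymphal stage without eating, so ordinary membrane feeding is appropriate.

1. Collect and count nymphs that have hardened after moulting, because freshly moulted ticks are not ready to feed.
2. Fill the feeder with fresh blood that is PCR-negative for Borrelia, which protects the colony's uninfected status.
3. Stretch the Parafilm thinly and check for leaks, so that short mouthparts can reach the blood while the chamber stays dry.
4. Warm the blood to 37°C, since heat encourages probing.
5. Leave small groups on the film for about an hour. Soft tick nymphs feed quickly and detach when full.
6. Move engorged ticks to ventilated vials in the incubator, keeping unfed ones apart so that they can be offered another meal.
7. Record feeding and deaths out of all ticks offered blood, and moulting out of those that fed. This distinguishes feeding problems from developmental ones.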